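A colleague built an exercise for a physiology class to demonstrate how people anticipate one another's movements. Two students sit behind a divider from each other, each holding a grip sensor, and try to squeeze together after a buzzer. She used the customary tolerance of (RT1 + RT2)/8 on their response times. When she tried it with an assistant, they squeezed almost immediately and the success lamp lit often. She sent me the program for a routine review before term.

The lamp would also light for two students who attended only to the buzzer. Fast reactions cluster so tightly that they often meet this tolerance unaided, so the exercise may demonstrate no anticipation.

I recommended narrowing the tolerance smoothly for quick squeezes. With each RT in seconds from the buzzer, she should use A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT from there upward. The lamp should light only when the untransformed gap is under (A1 + A2)/8. This roughly halves the tolerance for an immediate reaction.

Her handout should say that squeezing quickly makes the task harder, while omitting the formula and breakpoint. Each round should offer 5 s for planning and 6 s for responding, and false starts and missed squeezes should cost points.

The evidence comes from button pressing and varies between labs, so she should test the change with her sensors. Some pairs should race while others coordinate. If the racers keep up, the fast tolerances need tightening again, without introducing a noticeable step.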